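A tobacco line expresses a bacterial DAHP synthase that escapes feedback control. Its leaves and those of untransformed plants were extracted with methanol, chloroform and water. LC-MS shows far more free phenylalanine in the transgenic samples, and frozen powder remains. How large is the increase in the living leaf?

Suppose the leaf holds phenylalanine P and its acid-labile precursor, arogenate, A. If handling converts a fraction f, then measured phenylalanine = P + fA.

With water, f is about 0.5. Deregulation can enlarge A a hundredfold, inflating the transgenic reading perhaps severalfold while barely affecting controls.

To approach P, shrink f to 0.05 or less. Re-extract, partitioning with cold 1% 2-amino-2-methyl-1-propanol at pH 10, freeze-dry, and redissolve in 80% methanol with 1 mM NaOH. Surviving arogenate also yields phenylalanine ions inside the spectrometer, so separate them by zwitterionic HILIC and integrate only at phenylalanine's retention time.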